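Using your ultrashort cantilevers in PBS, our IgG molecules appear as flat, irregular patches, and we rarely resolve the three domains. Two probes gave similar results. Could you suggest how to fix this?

My best bet is that the tapping force is too high, flattening the IgG and pushing its domains around. Two similar results make a single bad tip unlikely. Assuming you're on mica, I'd work through these in order.

1. Reduce the force. Start with a free amplitude of 1 to 2 nm and a setpoint near 90%, calibrated in liquid. Raise the setpoint until tracking is lost, then lower it just enough to recover. Move to a fresh area, since damage may be permanent, and recheck the free amplitude often.

2. Improve attachment. IgG can move on mica in PBS, blurring the domains. Deposit 1 to 2 µg/mL on freshly cleaved mica for five minutes in 10 mM HEPES, pH 7, with 25 mM KCl, then rinse and image in that buffer. If molecules still slide, add 1 to 2 mM nickel chloride, keeping phosphate out because it precipitates nickel.

3. Rule out denaturation. Graphite, heavy polylysine coatings and drying can all spread or distort the protein. Use bare mica and keep it wet throughout.

4. Check sample purity. Aggregates, carrier BSA and detergent can all produce patches. Use carrier-free IgG spun at about 15,000 g for ten minutes, or take the monomer peak from size exclusion.

To distinguish these quickly, image a buffer-only blank, then add IgG and watch a few molecules from the first gentle frame. Patches in the blank mean contamination. Heights that fall as you lower the setpoint implicate force, while streaks and changing positions suggest weak attachment. Stationary patches below about 2 nm even at minimal force suggest denatured protein. Intact IgG is typically 4 to 6 nm high.

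For resolving domains, scan 100 to 200 nm at no more than 1 nm per pixel, at several frames per second if your scanner allows. If heights are right but the lobes merge, try a fresh tip on the cleaner preparation. Even good images include two-lobed molecules, because orientations vary.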